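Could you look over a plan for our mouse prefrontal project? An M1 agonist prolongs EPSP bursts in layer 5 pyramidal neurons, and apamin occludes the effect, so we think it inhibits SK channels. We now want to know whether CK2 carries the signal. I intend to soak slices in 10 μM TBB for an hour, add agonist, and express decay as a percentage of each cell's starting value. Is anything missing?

EPSP decay reflects several conductances, and CK2 inhibitors can lengthen it by themselves, even with SK blocked. An hour in TBB may leave so little room for further slowing that your agonist looks inactive while still inhibiting SK. Setting the starting value to 100% would hide that shift.

Base your answer on the current itself.

1. Incubate separate slices for at least an hour in vehicle, 10 μM TBB, 10 μM TMCB or, to test PKC, 200 nM Go6976.
2. Obtain perforated patches with 80 μg/ml gramicidin in potassium-based internal, adding 1 μM TTX and 10 μM XE-991 to the bath.
3. Step from −50 to +10 mV for 100 ms. Measure the outward tail on return at baseline, in agonist and in 100 nM apamin.
4. Compute F = (I_agonist − I_apamin)/(I_baseline − I_apamin), and compare each group with vehicle using confidence intervals. Inhibiting a required kinase should push F toward 1.

This caution comes from rat hippocampus, and laboratories disagree. Check your neurons by washing TBB onto untreated slices for 20–30 minutes, with and without apamin.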